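In a Pseudomonas aeruginosa mutant lacking the partition protein ParB, integrating wild-type genes at the native locus by single crossover can give normal-looking ParA and ParB levels yet leave chromosome segregation, swimming and swarming defective. Anyone who trusts the blot may wrongly blame a secondary mutation, although restoring the locus corrects these defects. The integrant's failure is an unquantified observation from one construct and one null allele in strain PAO1161, so partial rescue of segregation remains possible.

The cause is unknown. Small imbalances between ParA and ParB are one possibility. Alternatively, the vector, duplication or retained resistance cassette might disturb neighboring genes or the nearby replication origin.

In any organism, normal bulk protein levels do not prove function, and an integrant is not a restored locus. However, failure shouldn't be assumed for other integration sites, genes or species. In similar systems, try complementation at near-native levels and keep reversion available, which costs little if you already use sacB counterselection.

To test causation in a parB null that added copies fail to rescue, restore the locus:

1. Integrate wild-type gidB-parA-parB on a sacB suicide vector such as pAKE600.
2. Select the second crossover and confirm the wild-type locus by PCR and sequencing. After this extra round of selection, verified revertants have normal growth, segregation, motility, Par protein levels and ParB foci.
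3. Compare wild type, mutant, integrant and revertant in the same medium and growth phase, since both affect anucleate frequency. Score growth, swimming, swarming and ParB foci separately, and blot for both proteins.
4. Count anucleate cells, expecting about 2% in mutants growing exponentially in rich medium. Workable samples are at least 1,000 cells for mutants and about 5,000 for revertants. Finding none among N cells gives a 95% upper bound of about 3/N.

To check whether a complementing construct itself causes defects, put it into both wild type and mutant. Compare a few independent clones with their parents using motility plates and anucleate counts. Redesign the construct if it harms the wild type.

Ordinary complementation remains the right test for separating loss of the gene product from a polar effect, because reversion repairs both. A blot is appropriate when you only need to know whether a protein is present.

If an added copy restores the phenotype against an empty-vector control, accept the complementation. If rescue is incomplete, restore the native locus, and look for secondary mutations if the verified revertant remains defective.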